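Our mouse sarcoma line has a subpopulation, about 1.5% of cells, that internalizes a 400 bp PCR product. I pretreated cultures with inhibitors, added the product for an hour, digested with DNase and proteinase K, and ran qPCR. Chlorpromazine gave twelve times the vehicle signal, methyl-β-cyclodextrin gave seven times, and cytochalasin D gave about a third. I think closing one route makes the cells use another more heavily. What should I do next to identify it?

Treat both increases as probable membrane damage, which leaves those pathways untested. Only 1.5% of your cells can be inhibited, whereas all can become leaky, and your digestions may spare DNA that leaked in.

1. Repeat with a dose series and fluorescent DNA, adding an impermeant dye during exposure. More DNA-positive cells, or fluorescence across unrelated channels, points to damage.
2. Calculate the expected artifact as kd/0.015, where d is the newly dye-positive fraction and k is probe brightness in leaky cells relative to competent cells. With equal brightness, 5% leakage adds over three times the control signal, so 95% viability would not clear a drug.
3. Choose doses whose artifact is much smaller than the reduction you want to detect. Otherwise, sort intact cells or switch drugs. Include nystatin, but check it too, because a drug tolerated by one line can damage another.
4. Rerun the digestions and qPCR, normalize to a genomic locus, and compare with cell counts.

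The calculation, dye check and sorting are unproven precautions, so verify them by confocal imaging. Your cytochalasin result needs replication and agreement from an independent inhibitor before you name a route.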